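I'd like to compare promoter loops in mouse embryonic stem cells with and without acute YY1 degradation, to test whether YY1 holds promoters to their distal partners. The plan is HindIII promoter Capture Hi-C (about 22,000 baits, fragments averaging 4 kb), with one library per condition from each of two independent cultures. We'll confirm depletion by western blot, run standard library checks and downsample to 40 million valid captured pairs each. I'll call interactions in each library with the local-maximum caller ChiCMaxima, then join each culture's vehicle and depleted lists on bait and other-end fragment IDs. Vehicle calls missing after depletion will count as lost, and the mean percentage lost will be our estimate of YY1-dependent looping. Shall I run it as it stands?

I need a surviving loop to be scored as surviving. The western covers YY1 depletion, library checks cover gross ligation and capture failures, and downsampling equalizes total depth. That gets a contact as far as the read counts.

Forty million pairs over 22,000 baits gives about 1,800 per bait on average. A megabase on either side contains roughly 500 fragments, and many reads will fall very near the bait or outside that range. I therefore expect only a handful per distal fragment, with substantial sampling noise.

ChiCMaxima then turns each profile into local maxima. Even with smoothing, an unchanged contact spanning several fragments can peak on one in vehicle and its neighbor after depletion. My join on exact fragment IDs would score that 4 kb shift as a lost loop, although findings on how often such mismatches occur vary between labs. A weak peak could also slip below the calling threshold by chance. Both count as losses without any YY1 effect, while a loop that really halves in strength could keep its maximum and count as retained.

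Averaging two cultures cannot fix this, because both comparisons carry the same bias. Allowing nearby matches would rescue shifted peaks, but not threshold dropouts. Joining the two vehicle lists would illustrate how much apparent loss occurs without depletion, though it includes culture differences and cannot simply be subtracted. The information I need is in the counts, which the join discards.

I won't run the analysis as it stands. I'll keep the libraries, define one shared set of interaction windows from all four pooled, each spanning a few fragments around its peak, and compare counts in those windows with a model paired by culture. I'll report effect sizes and the fraction consistently weakened after depletion, recognizing that two cultures may leave modest changes undetected.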